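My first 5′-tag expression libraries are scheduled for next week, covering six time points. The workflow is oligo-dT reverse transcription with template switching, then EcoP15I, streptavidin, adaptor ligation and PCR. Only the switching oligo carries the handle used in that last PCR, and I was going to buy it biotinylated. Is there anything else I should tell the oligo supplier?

Ask for 5′ biotin-TEG on the oligo-dT as well as on the switching oligo. Left unmodified, the primer can end up in your library as false tags, and the added group suppresses them, perhaps by obstructing template switching at the primer's end. Although the beads will then retain poly(A)-side fragments, these have no switching handle and should not grow exponentially in your final PCR. The evidence is slight and gives no effect size, so check what proportion of unfiltered pilot reads contain the primer in either direction.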